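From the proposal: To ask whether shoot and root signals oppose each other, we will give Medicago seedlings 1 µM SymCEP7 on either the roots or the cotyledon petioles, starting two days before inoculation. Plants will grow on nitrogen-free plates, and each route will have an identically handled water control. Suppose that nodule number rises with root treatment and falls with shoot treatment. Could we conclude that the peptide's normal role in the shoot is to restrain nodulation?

Reviewer's comment: Repeated handling might be blamed for such a fall, but the matched water controls account for that. My difficulty is that equal concentrations at two entrances are being treated as equal exposures. What a receptor experiences depends on how much survives the journey, so a comparison of sites can be a comparison of doses in disguise.

Peptide given to roots is largely held outside the endodermis. Peptide on petioles starts near the shoot vasculature, where the receptor CRA2 acts. Your two arms therefore probably supply one receptor with very different amounts. I would expect exactly the result you describe, and you would be inferring an inhibitory role for a signal that promotes nodulation from the shoot at lower doses.

The petiole response is known to change sign, although nobody knows why. Nodules increase at 10 pM to 10 nM, are not detectably affected at 100 nM, and are fewer and later at 1 µM. Please keep 1 µM for roots, but expand the shoot arm to a tenfold series from 1 pM to 1 µM, with 10 nM as the positive control. Test each level against water, two-sided, and confirm that promotion is lost in a cra2 mutant. Retain the two-day lead for roots, which need it. Shoot treatment can begin as late as inoculation, but should not slip beyond it.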